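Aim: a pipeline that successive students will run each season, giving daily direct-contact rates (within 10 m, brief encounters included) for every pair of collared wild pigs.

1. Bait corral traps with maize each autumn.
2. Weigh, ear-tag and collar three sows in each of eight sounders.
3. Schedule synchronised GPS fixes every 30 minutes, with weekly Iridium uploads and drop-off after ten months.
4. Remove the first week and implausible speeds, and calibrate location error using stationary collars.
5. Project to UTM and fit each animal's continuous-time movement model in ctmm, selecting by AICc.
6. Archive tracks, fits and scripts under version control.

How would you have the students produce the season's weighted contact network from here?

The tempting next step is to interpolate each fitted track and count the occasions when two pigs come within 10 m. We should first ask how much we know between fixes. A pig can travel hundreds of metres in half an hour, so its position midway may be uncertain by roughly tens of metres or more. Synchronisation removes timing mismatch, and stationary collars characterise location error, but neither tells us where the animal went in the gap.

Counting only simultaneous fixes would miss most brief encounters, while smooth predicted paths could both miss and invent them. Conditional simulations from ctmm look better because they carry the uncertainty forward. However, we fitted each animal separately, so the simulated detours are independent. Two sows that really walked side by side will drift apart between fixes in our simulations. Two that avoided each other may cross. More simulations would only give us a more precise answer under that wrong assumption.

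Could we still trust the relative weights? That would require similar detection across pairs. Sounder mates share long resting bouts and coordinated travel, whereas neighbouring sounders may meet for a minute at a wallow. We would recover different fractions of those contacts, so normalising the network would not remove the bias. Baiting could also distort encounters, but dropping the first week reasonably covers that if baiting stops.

Could modelled rates even fall below the raw ones? Fits that allow for GPS error need not pass through the fixes, and separate shifts of a few metres can push companions beyond 10 m. Neighbouring predictions share those shifts, so a whole window of observed contact could vanish. Sounder mates have many contacts to lose, while rare associates mostly stand to gain. We cannot assume that interpolation only adds, but our synchronised fixes let us check.

Students should compute raw-fix daily rates, then predict every minute and collapse those contacts to 30-minute windows for comparison. They should compare the rates for every pair, within and between sounders. The network should use raw rates within sounders and interpolated rates, labelled as estimates, between them, with both reported wherever observed contacts disappear.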